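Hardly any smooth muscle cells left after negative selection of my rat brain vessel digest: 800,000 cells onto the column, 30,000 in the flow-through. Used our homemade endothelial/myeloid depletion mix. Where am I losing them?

My best bet is that the smooth muscle cells are stuck in the column as undigested vessel fragments. Mural cells share a basement membrane with endothelium, so one labelled endothelial cell can hold back a whole clump. Look at the input under a microscope, then take the column off the magnet, plunge it out and examine the eluate. Stain input, flow-through and eluate for alpha-smooth muscle actin and count each.

If the eluate contains vessel pieces, improve the dissociation. Try collagenase or Liberase with elastase and DNase I for 30 to 45 minutes at 37°C, triturating gently, then filter through 30 to 40 µm mesh. Remove myelin beforehand, use cold, degassed PBS with 0.5% BSA and 2 mM EDTA, and collect three washes with the flow-through.

If it contains single smooth muscle cells, suspect the mix. If yours includes Griffonia lectin, test that first, because in rat brain arterioles digested with Liberase and trypsin it can bind smooth muscle instead of endothelium. This varies between labs, so deplete an aliquot with only CD31 and CD11b antibodies and see whether recovery improves. Check for anything else that binds mural cells, such as anti-CD146 or anti-CD90, and for secondary beads that recognise rat IgG. Excess antibody and dead cells also cause nonspecific capture, so titrate down, block Fc receptors, wash before adding beads and aim for viability above 80%. Running small aliquots with no label, beads alone and the full mix will separate physical trapping, bead binding and antibody binding.

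If smooth muscle is already scarce in the input, the column may be doing its job. Brain vessel preps are mostly capillaries, so your 3.75% recovery could be much of what was there. Check the pre-column strainer for undigested arterioles, and enrich for larger vessels by retaining them on 100 µm mesh before digestion or including pial arteries.

If the fractions add up to far fewer than 800,000 cells, check your spins, since small pellets are easily lost. Use BSA-coated tubes and 300 to 400 g for 10 minutes. Should depletion remain poor, sort live CD31-negative, CD45-negative cells, or digest hand-dissected arteries to minimise pericyte contamination.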